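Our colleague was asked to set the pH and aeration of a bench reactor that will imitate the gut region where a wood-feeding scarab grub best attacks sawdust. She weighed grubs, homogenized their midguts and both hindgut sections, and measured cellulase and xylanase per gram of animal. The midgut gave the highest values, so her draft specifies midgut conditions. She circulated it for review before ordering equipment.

The reactor specification rests on a ranking these homogenates cannot establish. Sawdust in the midgut is enclosed by the peritrophic membrane, yet her extracts include the epithelium outside it. If most midgut enzyme belongs to that tissue while most hindgut enzyme mixes with the food, she could be copying the wrong compartment. Expressing activity per gram does not remove this bias.

She should dissect fresh grubs, slit each section and the midgut membrane in cold buffer at the local pH, and rinse out the contents gently. Walls and contents go into different tubes before disruption. After centrifuging, she should assay both the supernatant and a mild detergent extract of each pellet, because discarding the sawdust can lose about half a compartment's luminal activity.

Each rate is multiplied by extract volume over assayed volume and divided by body mass. The design should follow the larger luminal total, with both extracts and both hindgut sections summed.

Support for such reversals is limited, so her choice may survive. Similar luminal shares across regions would vindicate it. The order should wait until she knows.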